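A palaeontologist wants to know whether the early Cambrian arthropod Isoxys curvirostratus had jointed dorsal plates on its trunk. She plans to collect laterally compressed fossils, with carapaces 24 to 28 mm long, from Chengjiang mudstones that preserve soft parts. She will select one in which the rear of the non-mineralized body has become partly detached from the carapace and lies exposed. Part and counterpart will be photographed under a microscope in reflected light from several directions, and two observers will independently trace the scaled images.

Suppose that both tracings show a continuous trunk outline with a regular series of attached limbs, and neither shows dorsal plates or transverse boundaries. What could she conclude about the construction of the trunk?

Your main concern is whether plates were present and then lost, since the displaced body suggests some decay or disturbance. However, sclerotized plates generally outlast limb attachments and soft trunk tissue. Decay would have had to remove them while sparing a continuous outline and an orderly limb series, which is unlikely. Faint folds in soft cuticle could disappear much more easily.

Burial and handling could also conceal things. Compaction flattens relief, but a lateral view should still show overlapping plates as steps along the dorsal margin or as transverse lines. Splitting can leave cuticle on the opposite slab, which your counterpart covers. Lighting can hide ridges parallel to the beam, which your several directions address. The carapace cannot mask the exposed region, and you describe no coating or chemical treatment that would obscure its surface.

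You can reasonably conclude that the exposed rear trunk lacked distinct, jointed dorsal plates and was probably covered by relatively soft, flexible cuticle. The repeated limbs still indicate a segmented body, so the finding concerns the absence of an articulated dorsal exoskeleton. Extending this to the concealed front of the trunk is plausible, but remains an inference from one specimen.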